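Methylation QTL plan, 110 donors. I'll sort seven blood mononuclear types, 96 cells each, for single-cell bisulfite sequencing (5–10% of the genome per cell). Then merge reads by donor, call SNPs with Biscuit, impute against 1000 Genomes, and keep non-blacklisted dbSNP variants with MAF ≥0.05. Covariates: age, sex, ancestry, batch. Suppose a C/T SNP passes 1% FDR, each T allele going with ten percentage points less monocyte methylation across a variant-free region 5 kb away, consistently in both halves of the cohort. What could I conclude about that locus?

If this association were false despite passing the FDR threshold and appearing in both halves, the likeliest culprit would be an error shared by all donors. Genotyping from bisulfite reads is the obvious candidate. An unmethylated C reads as T, so donors with low methylation across the locus might be assigned T alleles, producing exactly this direction of effect. Listing in dbSNP would not prevent that, and splitting the cohort would reproduce it.

However, conversion creates this ambiguity on only one strand. The opposite strand carries G for the C allele and A for the T allele, and bisulfite changes neither. Biscuit uses this information and discounts ambiguous thymines. Merging 672 cells at 5–10% each gives roughly 35–65-fold coverage per donor, about half from the informative strand. That is ample for most common genotypes, with imputation adding support from neighbouring variants. Manufacturing ten points per allele would require frequent, methylation-dependent miscalls, which are unlikely at that depth. Inspecting the G/A reads at this SNP would readily confirm the calls.

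The methylation measurement could also mislead if an allele destroyed a measured CpG or altered read mapping. Here the region contains no variants and lies 5 kb away, far beyond the length of a read, so neither mechanism applies. Monocyte coverage is only about five to ten cells per CpG per donor, but averaging across the region reduces that noise, which has no evident reason to track genotype.

The locus can therefore be read as a genuine cis methylation QTL in monocytes, with TT donors about twenty percentage points less methylated than CC donors. The SNP may be causal or may simply tag a linked variant. Monocyte specificity would require a direct comparison of effects across the cell types, and any consequence for gene expression would need separate evidence.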